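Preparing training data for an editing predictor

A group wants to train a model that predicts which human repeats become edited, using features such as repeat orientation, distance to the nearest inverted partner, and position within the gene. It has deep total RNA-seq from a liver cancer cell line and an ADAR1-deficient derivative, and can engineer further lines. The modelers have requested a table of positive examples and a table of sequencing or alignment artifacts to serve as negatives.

The customary labeling makes calls that vanish without ADAR1 positive and calls that persist negative. This puts real editing in the negative set. Even outside neural cells, ADAR2 can maintain almost half of clustered Alu editing, distributed over most edited transcripts and concentrated in introns. The model could therefore learn that intronic position signals an artifact. Build the labels as follows.

1. Sequence an ADAR1/ADAR2 double knockout alongside the two existing genotypes.
2. Pool wild-type replicates for discovery. Merge regions of one mismatch type within 100 nucleotides, initially requiring five sites per cluster. Include T-to-C with A-to-G if strand is ignored. Real isolated sites fail this filter and need separate evaluation.
3. Process C-to-T and G-to-A identically, and tune thresholds until these noise controls form only a few percent of retained clusters.
4. In every genotype, compute E = G/(A+G) over the reference adenosines of the same regions. Set poorly covered regions aside as unevaluable.
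5. Label a cluster positive when 1 − E(double)/E(wild type) is at least 0.85, regardless of the single knockout. Label it negative when essentially unchanged in the double knockout. Withhold intermediate cases from training.
6. Annotate ADAR1 dependence as [E(wild type) − E(single)]/[E(wild type) − E(double)], separately for introns and untranslated regions. The remainder is what ADAR2 sustains alone, which need not equal its normal contribution.
7. Discover clusters independently in each knockout, because positives lack double knockout signal by definition. The excess of editing-type transitions over controls should disappear in the double knockout.

Evidence on the residual is mixed across laboratories, and mature mRNA or cells with little ADAR2 may retain far less. Check yours using the single knockout's excess in step 7. If no double knockout is available, label reproducibly reduced calls ADAR1-dependent, and use persistent calls as negatives only when genomic variants or misalignment explain them.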